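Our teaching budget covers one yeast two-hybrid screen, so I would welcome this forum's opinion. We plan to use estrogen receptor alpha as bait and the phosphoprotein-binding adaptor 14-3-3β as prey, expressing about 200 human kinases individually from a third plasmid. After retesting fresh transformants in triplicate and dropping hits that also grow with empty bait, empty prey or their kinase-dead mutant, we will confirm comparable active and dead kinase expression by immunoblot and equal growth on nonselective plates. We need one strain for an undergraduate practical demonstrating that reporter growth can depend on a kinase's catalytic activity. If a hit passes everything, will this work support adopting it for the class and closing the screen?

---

What your class needs is a strain whose reporter growth depends on kinase activity, so the question is whether anything else could produce a hit that passes all your tests.

A kinase might switch on the reporter without a two-hybrid interaction. That is plausible here, because estrogen receptor alpha has its own activation domains and phosphorylation can stimulate them. However, such a strain would also grow with empty prey, and you would discard it. A kinase acting through the prey alone, or directly on the reporter, would likewise be caught with empty bait.

Screening about 200 kinases also gives chance growth and spontaneous yeast mutations plenty of opportunity to appear. Neither should follow the active kinase plasmid into three fresh transformants while consistently sparing the controls, so retesting deals with that.

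The dead mutant could fail to support growth simply because it is unstable or makes the cells sick. Comparable bands on the immunoblot answer the first possibility, and equal growth on nonselective plates answers the second. With bait and prey held constant, loss of catalysis is then by far the most reasonable explanation for the difference.

You still would not know which protein is phosphorylated. The kinase could modify the receptor to create a 14-3-3 docking site, or it could act on the adaptor or a yeast protein that helps them associate. That would matter if you were claiming a direct substrate or a mechanism in human cells. In every one of those cases, though, reporter growth depends on catalytic activity, which is exactly what the students are meant to see.

Yes, I am confident that a hit passing everything would support your demonstration. Go ahead as planned, and if you get one, adopt it for the practical and close the screen.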